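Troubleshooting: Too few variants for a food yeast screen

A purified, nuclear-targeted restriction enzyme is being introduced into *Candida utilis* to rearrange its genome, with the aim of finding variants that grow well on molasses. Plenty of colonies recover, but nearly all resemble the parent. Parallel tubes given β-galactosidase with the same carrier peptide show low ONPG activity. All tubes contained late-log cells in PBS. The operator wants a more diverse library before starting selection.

Weak reporter activity points to poor loading. Making spheroplasts would jeopardize colony recovery for no established benefit, because Xfect peptide brings even tetrameric β-galactosidase into walled cells about as effectively.

Above all, replace PBS with 10 mM MES, pH 6.0, omitting salt. Use intact cells from YPD at an OD600 under 1. Form Xfect complexes for 30 minutes, expose cells for 60, wash, and allow 30 minutes of recovery in YPD at 30°C. Expect reporter activity to double or triple. Titrate the restriction enzyme separately and confirm rearrangements before screening, since uptake does not prove nuclear activity.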